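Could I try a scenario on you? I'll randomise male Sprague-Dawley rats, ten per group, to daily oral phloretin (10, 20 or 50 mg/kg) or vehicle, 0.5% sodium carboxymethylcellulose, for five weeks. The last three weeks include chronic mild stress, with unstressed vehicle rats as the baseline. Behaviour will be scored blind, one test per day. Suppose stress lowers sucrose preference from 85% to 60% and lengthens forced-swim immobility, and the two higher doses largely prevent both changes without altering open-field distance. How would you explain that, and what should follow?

The first thing I notice is that phloretin inhibits glucose transporters, and one of your readouts involves drinking sugar. Could it be changing appetite for sucrose directly? To explain your result, it would have to raise preference by about 25 percentage points and separately shorten immobility at the same two doses. Phloretin has low oral bioavailability and is rapidly conjugated, so a large, sustained sugar deficit seems unlikely. Preference is also a ratio, which limits the influence of general thirst, and the swim test involves no sugar at all. Unchanged open-field distance argues against simple stimulation there, so I'd take the two results at face value.

I'd say that phloretin at 20 and 50 mg/kg largely prevents stress-induced anhedonia-like behaviour and passive coping in male rats, an antidepressant-like effect. Because dosing starts two weeks before stress, this is prevention. Plausible explanations include reduced oxidative stress and neuroinflammation, a smaller corticosterone response, or preserved synaptic plasticity, although behaviour alone can't choose among them.

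Next, I'd collect serum for corticosterone, and hippocampus and prefrontal cortex for cytokines, microglial markers, BDNF and synaptic proteins. Whichever pathway tracks the effective doses is the one to block, to see whether protection disappears. Then I'd start 20 mg/kg after preference has already fallen, with fluoxetine as a comparator and females included, to learn whether it also reverses an established deficit.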